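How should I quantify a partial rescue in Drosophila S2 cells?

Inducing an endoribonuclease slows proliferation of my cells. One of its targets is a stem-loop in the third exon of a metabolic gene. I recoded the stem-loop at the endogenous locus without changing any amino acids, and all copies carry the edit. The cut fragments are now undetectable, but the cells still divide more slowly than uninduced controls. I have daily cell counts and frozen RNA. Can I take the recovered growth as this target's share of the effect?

Best answer: Not yet. You have shown that cutting stopped, but recoding can also introduce a splice acceptor. Your gene has upstream donors, so the spliceosome could be routing the edited message into decay. That would make the target's share look too small, and your cleavage assay would not warn you.

1. Read the recoded region with its flanks. Look for a newly formed pyrimidine, adenine, guanine triplet, particularly behind a pyrimidine-rich tract and a plausible branch point. Choose other codons if you find one.

2. Make an independent allele by deleting a few codons, in frame, from the tip of the loop. Verify that the shorter protein works. This is your most useful comparison, and any disagreement between alleles needs explaining before you calculate a share.

3. Run RT-PCR from upstream of the candidate donor to beyond both the edit and the native acceptors. Sequence unexpected products. Depleting the nuclear exosome can expose short-lived ones. Separately, confirm by northern blot that neither allele is cut.

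4. Inactivate the donor in the unedited and recoded genes, and grow the lines together. Added splicing is likely if recoding rescues less than deletion, donor loss brings it up to the deletion's level, and donor loss alone does little. Include a deletion-plus-donor line, since losing a donor also removes normal splicing and can change nuclear retention. If it ruins expression, rely on the junction analysis and deletion.

5. Calculate rescue from growth rates of an allele with no new junctions. If your recoded allele has none and matches the deletion, either will do.

6. Repeat at several induction strengths and times, tracking intact RNA, cleavage fragments and splicing intermediates. The balance between routes can shift.

This artifact is known from one budding yeast gene, where the extra decay was inferred genetically. Its frequency in flies is unknown, so let these controls decide.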